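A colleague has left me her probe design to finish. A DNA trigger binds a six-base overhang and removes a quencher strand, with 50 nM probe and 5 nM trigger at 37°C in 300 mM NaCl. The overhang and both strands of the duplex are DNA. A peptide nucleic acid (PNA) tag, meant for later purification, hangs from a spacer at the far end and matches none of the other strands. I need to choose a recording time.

Most people would start with the standard all-DNA rate, k ≈ 10⁶ M⁻¹s⁻¹, and that is right here. If the trigger had to bind a PNA overhang and strip DNA off PNA, I'd want ten bases and expect at least tenfold slower kinetics. But this PNA tag takes no part in the exchange, so I'll keep six bases.

With probe concentration R at 50 nM, 90% signal should take 2.3/(kR), or about 46 seconds. I'll mix quickly, read every two seconds for five minutes and confirm that the trace levels off.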